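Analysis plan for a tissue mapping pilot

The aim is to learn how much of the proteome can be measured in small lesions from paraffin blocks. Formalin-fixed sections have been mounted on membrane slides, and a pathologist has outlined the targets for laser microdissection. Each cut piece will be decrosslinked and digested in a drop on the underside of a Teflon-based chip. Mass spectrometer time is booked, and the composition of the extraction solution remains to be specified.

Low-input recipes normally include dodecyl maltoside (DDM) against surface losses, but here even a little tends to reduce protein identifications, and more reduces them further. A drop hanging from Teflon probably loses little to adsorption anyway. Each piece will therefore receive 13 µL of plain 25 mM triethylammonium bicarbonate. Because findings differ between laboratories, we will verify this choice against DDM-containing drops, with five or more matched pieces per condition and separate searches, before committing the lesions.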